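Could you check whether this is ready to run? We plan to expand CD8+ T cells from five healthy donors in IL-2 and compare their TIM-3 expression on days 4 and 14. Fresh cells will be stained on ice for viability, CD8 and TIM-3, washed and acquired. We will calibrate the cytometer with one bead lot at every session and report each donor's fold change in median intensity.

Most people would ask about instrument drift over ten days, but your beads cover that. My concern is that you want the amount in a whole cell, and your probe touches only its outside.

Anything behind a barrier that a probe cannot cross goes uncounted, and the sample that hides most looks poorest. Proteins clumped on beads, for instance, yield fewer identifications after a mild overnight digestion than after a rapid hot protocol, possibly because the enzyme cannot get into the clumps. The fragments that do emerge look well digested, so nothing seems amiss.

Your barrier is the plasma membrane, and late effectors keep much of their TIM-3 behind it. In these cultures, surface TIM-3 can fall between days 4 and 14 while the total rises, so clean staining could give you the wrong direction.

Measure both before calling it expression. Stain for CD8 and with a fixable viability dye, then split each harvest. Give both aliquots saturating anti-TIM-3 for 30 minutes on ice, wash, fix in 2% paraformaldehyde for 15 minutes, and permeabilise, starting with five minutes in 0.1% Triton. Block with serum, then restain one with the same conjugate, giving the other buffer. Subtract matched backgrounds and report surface and total fold changes separately. This paired stain needs validating, so save whole-cell lysates for an immunoblot.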